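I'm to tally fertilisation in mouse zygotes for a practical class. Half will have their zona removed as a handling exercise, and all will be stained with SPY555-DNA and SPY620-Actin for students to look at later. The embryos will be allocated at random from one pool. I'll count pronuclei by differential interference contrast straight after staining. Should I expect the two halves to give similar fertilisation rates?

Two preparations will be compared after sharing a stain, and differences in preparation can masquerade as biology when they alter signal. With these dyes, zona-free zygotes reportedly label much more strongly, for reasons unknown. If I were finding pronuclei by fluorescence, I might miss some in the intact half and score it too low.

For that error to arise, though, my count has to depend on dye brightness. Interference contrast shows pronuclei in transmitted light whether they are stained or not. The halves may well glow differently without changing my tally, and fertilisation precedes the split.

I expect similar rates, within sampling error. I'll focus through each embryo, score two pronuclei as normal fertilisation, and count both halves in the ordinary way.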